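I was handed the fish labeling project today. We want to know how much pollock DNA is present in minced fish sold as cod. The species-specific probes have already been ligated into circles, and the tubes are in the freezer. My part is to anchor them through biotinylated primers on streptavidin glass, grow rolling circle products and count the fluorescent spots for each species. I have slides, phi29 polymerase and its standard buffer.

I need each captured circle to show up once, and standard buffer won't give me that. On this glass the products sprawl into weak, ragged shapes with several peaks, so I would lose some and count others twice. I'll put 15% PEG 4000 in the amplification itself, using 15 µl of 50% stock in every 50 µl. That should give me about one bright, round spot per captured circle. Compaction oligonucleotides are tempting, but they yield far fewer spots, so PEG is what I'll order.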